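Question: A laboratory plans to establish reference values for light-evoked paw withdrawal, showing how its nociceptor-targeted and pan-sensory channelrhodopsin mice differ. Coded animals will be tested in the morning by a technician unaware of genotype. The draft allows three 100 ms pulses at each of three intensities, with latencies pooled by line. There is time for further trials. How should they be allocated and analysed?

Model answer: Observer bias is already dealt with by the coding. The weakness is that replication is being planned around a single temporal pattern of stimulation. Extra repeats reduce noise, but cannot recover a difference that the chosen pattern scarcely brings out.

Pulses tend to yield similar latency clusters in these lines. Slowly increasing light can separate them sharply, with nociceptor-targeted animals responding regularly and pan-sensory animals erratically, possibly because of inhibition from touch afferents. The draft would thus make the reference values too alike, and pooling would confuse variation within a mouse with variation between mice.

The spare trials should go to a second waveform. Each mouse needs at least seven linear 15 s ramps, counterbalanced with pulses. A reasonable starting schedule leaves two minutes between trials and uses one peak intensity, piloted to give withdrawal at 1–2 s in the faster line. Plot cumulative latencies separately for each waveform, and retain nonresponses as censored, since deleting them removes the slow tail. The reference values should include per-mouse ramp medians and per-mouse coefficients of variation, compared with the animal as the unit.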